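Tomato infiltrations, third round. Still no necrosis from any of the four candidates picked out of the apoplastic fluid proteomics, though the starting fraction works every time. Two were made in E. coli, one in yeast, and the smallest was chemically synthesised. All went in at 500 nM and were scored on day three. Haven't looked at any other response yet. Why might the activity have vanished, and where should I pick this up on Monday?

Most likely the active molecule isn't among your four. Proteomics favours abundant proteins that digest well, and can easily miss a small, cysteine-rich elicitor. Next most likely is that you have the right candidate in the wrong form, since E. coli and synthesis may not give the correct disulphides or processing, and yeast glycosylates differently. The dose could also be too low, or two components may be needed together.

I'd pick it up in this order:

1. On Monday, infiltrate each candidate at 0.5, 2 and 10 µM where stocks allow, plus a mixture of all four. Put the active fraction and matched buffers on the same plants and score through day seven. A response would point to dose, timing or a missing partner.
2. The same day, treat the fraction with proteinase K, alongside untreated and protease-only controls. Loss of activity confirms that you need a protein. If it survives, try a 3 kDa filter and consider a metabolite, glycan or resistant peptide.
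3. Treat another aliquot with DTT and then iodoacetamide, and desalt it alongside a mock-treated sample. Loss of activity suggests that disulphides matter. Check your constructs for leftover signal peptides, propeptides and awkwardly placed tags too.
4. During the week, start cloning the candidates for secretion in benthamiana. Infiltrate the recovered apoplastic fluid into tomato, with empty vector fluid as the control, and confirm expression. Activity here would implicate your earlier production methods.
5. If those are negative, separate the original fraction by ion exchange or size exclusion and run mass spectrometry on active and neighbouring inactive fractions. Shortlist proteins whose abundance follows activity, using a second protease and a search that includes small unannotated open reading frames.

An oxidative burst or ethylene assay is worth adding, because a candidate could be recognised without killing tissue, but keep necrosis as your guide for purification. Before starting, freeze plenty of the active fraction in small aliquots, since every comparison depends on it.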